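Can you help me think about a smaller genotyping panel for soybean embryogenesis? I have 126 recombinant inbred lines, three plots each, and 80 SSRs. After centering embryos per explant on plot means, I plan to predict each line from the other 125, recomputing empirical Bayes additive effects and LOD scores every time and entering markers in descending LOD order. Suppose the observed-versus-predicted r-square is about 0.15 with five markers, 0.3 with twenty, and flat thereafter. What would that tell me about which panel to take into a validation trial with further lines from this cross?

The first thing I would ask is whether the curve rises simply because you are adding markers. That is guaranteed when you score the lines used for fitting, but you recompute both effects and rankings without the line being predicted. Uninformative markers should therefore add noise, and shrinkage keeps their contribution small, which explains a flat tail. Randomly ordered markers would also improve prediction as they covered more of the genome, so the curve alone does not prove that LOD ranking is best. However, your decision only requires that the chosen twenty predict about as well as all eighty, which is what you would have seen.

The centering step also does something besides removing plot effects: it lets the held-out line contribute to the mean subtracted from the others. Assuming each plot contains the full set of lines, that contribution is about one part in 126, far too little to produce an r-square of 0.3.

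Finally, choosing the panel size from this same curve introduces some optimism, and the twenty markers will vary a little between folds. That would matter if you were picking an isolated peak, but much less for a broad plateau. Further lines from the same cross also share the parental alleles and linkage that make these SSRs informative.

I would take about twenty markers into validation. Five give up roughly half the explained variance, while the other sixty add no detectable prediction. Rank the markers using all 126 lines, then fix the top twenty and their effects before scoring the new lines. With comparable culture conditions and replication, expect an r-square near 0.3 or somewhat lower, corresponding to a correlation of roughly 0.5. The result supports a useful prediction panel, although it does not imply twenty separate causal loci.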